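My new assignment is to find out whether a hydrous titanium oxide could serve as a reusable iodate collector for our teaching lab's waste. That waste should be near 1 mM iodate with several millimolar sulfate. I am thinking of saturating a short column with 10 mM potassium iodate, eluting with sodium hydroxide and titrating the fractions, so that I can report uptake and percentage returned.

That solution could mislead me twice. Amorphous zirconium oxide loaded from it keeps about 10–20% after NaOH, yet from 1 mM iodate with sulfate it binds far less and usually gives everything back. Whether titanium oxide does likewise is something I need to check.

I will saturate the column with the waste itself, rinse, and strip with 0.1 M NaOH. Recovery is the amount stripped over the amount bound after rinsing. I will run about four cycles, trying 0.1 M HCl for regeneration, and treat the first separately. The later waste cycles will decide whether we adopt it.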